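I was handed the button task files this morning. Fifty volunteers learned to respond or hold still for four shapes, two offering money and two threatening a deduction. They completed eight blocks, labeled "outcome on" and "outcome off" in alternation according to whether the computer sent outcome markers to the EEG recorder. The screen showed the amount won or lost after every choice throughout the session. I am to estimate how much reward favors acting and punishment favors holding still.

A rushed report would treat those labels as two psychological conditions and interpret any gap as an effect of missing feedback. I would have reason to separate them if volunteers had actually lost sight of their results. That can suppress pressing for loss cues and enlarge measured Pavlovian bias even while accuracy improves, possibly through caution or a weaker sense of control.

Here, though, the amount appeared on screen after every choice. Only the recorder went without information, so the volunteers experienced one kind of block. I can analyze all eight together in the ordinary way.

I will calculate accuracy by person, condition and block, then take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). My mixed model will be accuracy ~ action × valence × centered block number, with participant intercepts and whichever slopes are estimable. With nogo and avoid at +0.5 and the other levels at −0.5, action × valence gives the bias at mid-session. I will send that single estimate with its interval, the four condition means and the time trend.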